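A protein chemist naturally assumes that full-length product means phosphoserine was inserted at an engineered stop codon. But in bacteria lacking the termination factor RF1, ordinary amino acids can fill that position, so yield stays high when insertion fails.

A cell biologist may similarly acquit the protease plasmin when inhibiting it leaves annexin A2 clipped. In fact, a second protease makes a fragment of almost identical size. In each case, another process supplies the signal and covers for the missing one.

**Exercise**

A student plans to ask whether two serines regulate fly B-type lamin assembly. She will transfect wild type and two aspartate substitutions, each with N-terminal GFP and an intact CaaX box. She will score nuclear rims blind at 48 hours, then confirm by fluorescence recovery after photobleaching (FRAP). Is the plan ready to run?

**Solution**

Ask whether her signal has a second source. A stable rim is her equivalent of the yield or the clipped band. Polymerization produces it, but so can membrane attachment through the farnesylated CaaX box, which fills in as misreading or the second protease does. Her errors will lean towards "no effect".

The plan needs three more constructs. The farnesyl anchor can mask assembly or import defects in both assays, so FRAP cannot independently confirm a normal rim. She should make wild type and both mutants again with the CaaX cysteine changed to serine, score about 200 cells per construct at 24 and 48 hours, and compare FRAP within the same background and compartment.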